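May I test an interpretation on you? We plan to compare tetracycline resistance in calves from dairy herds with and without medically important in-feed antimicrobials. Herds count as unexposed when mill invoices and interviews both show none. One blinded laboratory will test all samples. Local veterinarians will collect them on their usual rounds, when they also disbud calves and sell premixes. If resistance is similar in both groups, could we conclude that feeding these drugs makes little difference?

Laboratory bias would be the usual objection, and your single blinded laboratory answers it.

However, "unexposed" rests on two negatives, and two searches with one blind spot are little better than one. Repeated antibody-based mapping of a protein's binding to DNA can miss the same sites, possibly because other proteins obstruct access, so direct targets get labelled indirect.

Your equivalent is a treated herd labelled unexposed. That would make the groups more alike and could hide a real effect.

You couldn't draw that conclusion yet. Premixes sold by veterinarians bypass mills and can go unreported in interviews, so your exposed list is only a minimum. Get prescriptions and sales from every practice serving these herds, match each prescription to any purchase, ask the buyers whether the product was fed, and reclassify them before comparing resistance.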